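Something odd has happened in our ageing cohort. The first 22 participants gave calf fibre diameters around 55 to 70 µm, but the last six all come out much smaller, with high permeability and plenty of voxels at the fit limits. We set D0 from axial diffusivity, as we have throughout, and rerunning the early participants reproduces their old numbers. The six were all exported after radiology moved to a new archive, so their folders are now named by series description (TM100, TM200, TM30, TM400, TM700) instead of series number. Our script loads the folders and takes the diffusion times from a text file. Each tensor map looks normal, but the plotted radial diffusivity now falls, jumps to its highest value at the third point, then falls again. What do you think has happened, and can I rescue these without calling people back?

Your script is almost certainly loading the folders alphabetically, and you should be able to rescue all six without rescanning. Sorted as text, the mixing times run 100, 200, 30, 400, 700, while your text file presumably still runs from shortest to longest. The 30 ms data, which have the highest radial diffusivity, therefore land third, exactly where you see the jump.

Each tensor map looks normal because it comes from a single series. The barrier model, however, can only produce a falling curve, so the scrambled points push it to its limits.

I would do the following:

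- Print the folder names beside their assigned times for one affected participant. Once reordered, radial diffusivity should fall smoothly.
- Extract the number after TM and use it to look up the diffusion time. Keep your existing time values, since the true diffusion time is somewhat longer than the mixing time.
- Check how the b-values or b-matrices are assigned. If they come from each folder, the tensors are fine, but if they come from another ordered list, recompute them.
- Recalculate D0 before refitting. If you select the longer times by position, the axial average may have included the wrong series.
- Run an early participant through the corrected script to confirm that nothing changes. Deliberately scrambling that dataset in the same way should also reproduce the fault.

If a curve still looks wrong after reordering, export an early participant through the new archive and compare headers, b-values and image counts with the original. Archives can strip private diffusion fields, in which case ask radiology for the unaltered DICOMs.

For future participants, have the script save its folder and time pairings and flag any rise in radial diffusivity beyond noise.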